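For very old women, a lung-volume reference pooled across ancestries predicts more than any of the earlier group references. The ancestry mix changes with age, and the curve probably mistakes that for slower ageing.

On strips that separate blood, plasma beside the red cells yields the most protein, for unknown reasons. Cutting closer inflates the result although the blood is identical. Both comparisons end up describing different portions of their subject.

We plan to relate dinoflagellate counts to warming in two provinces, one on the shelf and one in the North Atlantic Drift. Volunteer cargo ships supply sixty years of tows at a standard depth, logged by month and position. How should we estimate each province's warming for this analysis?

Nothing holds this coverage constant, and a shifting sample drags its trend toward whatever it gains.

- The ancestry mix, or the cut position, corresponds to where ships travel.
- Differences between groups, or along the strip, correspond to temperature gradients.
- The flattened age curve corresponds to hidden warming.

We could therefore mistake a difference between routes for a different biological response to heat.

Drift recorder locations cool as their province warms, despite latitude and month adjustment, probably through route changes. Shelf samples can track their region well. For each province, take one gridded product and fit month, centred latitude and year to the sampled cells and months, then to the whole grid. Compare year slopes and intervals. Wherever they disagree, restrict biological claims to the sampled locations.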